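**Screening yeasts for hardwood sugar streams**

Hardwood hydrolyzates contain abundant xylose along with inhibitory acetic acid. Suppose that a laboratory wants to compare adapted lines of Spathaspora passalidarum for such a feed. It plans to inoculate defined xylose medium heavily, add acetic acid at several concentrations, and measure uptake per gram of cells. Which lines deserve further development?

Begin by growing every line and its parent on glucose and, separately, on xylose. Rank specific xylose uptake against the parent within each preculture. Among hydrolyzate-adapted Scheffersomyces stipitis in dense cultures with 5–15 g/L acetic acid, these two inocula pick different winners, and a single standard preculture can hide about half of the improved strains. The pattern is unproven in Spathaspora, so treat the paired design as a starting point and check whether the lists differ. Keep the leaders of each, then select in the hardwood hydrolyzate by volumetric and specific rates.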